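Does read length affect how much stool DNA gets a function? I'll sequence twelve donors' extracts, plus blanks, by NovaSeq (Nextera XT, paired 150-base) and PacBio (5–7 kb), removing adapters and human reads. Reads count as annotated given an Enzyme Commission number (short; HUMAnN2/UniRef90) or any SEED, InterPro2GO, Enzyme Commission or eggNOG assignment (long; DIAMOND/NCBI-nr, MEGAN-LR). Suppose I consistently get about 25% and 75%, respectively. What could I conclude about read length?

A read is annotated when it matches a reference carrying a label that the pipeline accepts. Enzyme Commission numbers cover only enzymes, whereas SEED, InterPro2GO and eggNOG also cover regulators, structural proteins and, in eggNOG's case, families of unknown function. The long reads therefore face a much easier test, with a different database and search procedure too.

Length should help, since a 5–7 kb read spans roughly five bacterial genes. But one labelled gene makes that whole read count, so the fraction of reads annotated also overstates the fraction of DNA given a function.

The 25% versus 75% result would show that the two workflows differ, without revealing how much is due to length. The broader definition alone could explain much of the gap, and twelve donors would simply repeat that bias.

To isolate length, cut the PacBio reads into 150-base pieces computationally, annotate intact and cut reads with the same database, software and accepted categories, and compare the fraction of bases covered by functional assignments.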